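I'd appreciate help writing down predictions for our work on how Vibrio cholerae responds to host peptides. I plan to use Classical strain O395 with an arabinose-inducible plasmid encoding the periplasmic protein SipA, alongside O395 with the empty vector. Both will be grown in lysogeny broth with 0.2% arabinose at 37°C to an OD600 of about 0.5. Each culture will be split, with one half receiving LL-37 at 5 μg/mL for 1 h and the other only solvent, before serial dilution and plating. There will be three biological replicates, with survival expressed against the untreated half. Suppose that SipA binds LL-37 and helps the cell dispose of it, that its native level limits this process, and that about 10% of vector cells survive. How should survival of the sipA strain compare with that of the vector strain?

The sipA strain should survive better than the vector strain. Against a baseline of 10%, a rough expectation is a severalfold increase, perhaps to 20–50%, although your assumptions fix the direction and not the size. The ceiling is about tenfold, which would be complete protection.

LL-37 must cross the outer membrane and periplasm to damage the inner membrane. If SipA captures it there and helps dispose of it, and the native amount is limiting, then extra SipA will reduce the peptide reaching its target. Induction during growth means that the protein is already in place when the challenge begins. With 90% of control cells lost, you also have plenty of room to see an improvement by plating.

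One might wonder whether simply filling the periplasm with an overproduced protein would protect the cells. That would require the load to trigger a substantial protective envelope response, or the protein to soak up peptide nonspecifically. Neither is a general consequence of periplasmic expression, and a heavy secretion burden can just as well sensitize cells. Here you have stipulated that SipA acts on LL-37 and is limiting, so any generic protection would only add to the predicted increase. It gives no reason to change the prediction.

The comparison is otherwise well matched. Both strains carry the plasmid backbone, receive arabinose and are treated at the same density, while dividing by each culture's untreated half accounts for differences in starting viable count and largely for any modest growth cost of expression. Compare log-transformed survival fractions across the three replicates, which should reveal a severalfold effect if killing is reasonably consistent between days.

You can write down that induced SipA will raise survival after 1 h in 5 μg/mL LL-37 reproducibly above the roughly 10% seen with empty vector.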